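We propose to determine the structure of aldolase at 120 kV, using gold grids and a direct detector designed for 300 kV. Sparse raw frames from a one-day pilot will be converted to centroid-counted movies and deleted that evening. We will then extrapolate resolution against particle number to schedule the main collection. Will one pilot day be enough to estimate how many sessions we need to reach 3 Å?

The estimate depends on an early, permanent simplification, in which every detected signal is assigned to its weighted middle. Where signals are lopsided, dim outskirts shift that middle away from the source, and the resulting blur enters every later calculation.

Here the troublesome signals are electron events of five or more pixels, which are common at this voltage. Their brightest pixel seems to remain near the entry point, while a tail, probably of backscatter, displaces the centroid. The pilot would understate what each particle can contribute, and you could book too many sessions or abandon a reachable target. A second day would carry the same handicap.

Please keep the raw frames and settle the counting before the schedule. Large events give clearly better maps from their brightest pixels than from their centroids, and the best maps when each of their N pixels receives 1/N of a count. Use that last rule, and retain centroids for smaller events. Confirm the five-pixel boundary on your detector by reconstructing each size at equal counts, with identical particles and alignments.

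Expect under 0.2 Å of improvement with alignments fixed. A small particle may gain more once the better images are realigned, so rerun the recounted pilot from motion correction onward and extrapolate from that.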